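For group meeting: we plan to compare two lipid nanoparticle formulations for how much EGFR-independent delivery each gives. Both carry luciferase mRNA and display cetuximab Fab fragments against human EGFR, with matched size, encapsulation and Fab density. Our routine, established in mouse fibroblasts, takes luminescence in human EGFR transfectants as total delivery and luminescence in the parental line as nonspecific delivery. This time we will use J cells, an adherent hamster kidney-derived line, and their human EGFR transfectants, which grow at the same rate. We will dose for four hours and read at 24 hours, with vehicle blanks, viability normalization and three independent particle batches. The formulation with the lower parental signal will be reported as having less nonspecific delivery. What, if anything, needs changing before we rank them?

The parental signal measures EGFR-independent delivery only if the Fab has no receptor to bind on those cells. Mouse fibroblasts meet that condition because cetuximab does not appreciably recognize mouse EGFR. J cells lack human EGFR, but a kidney-derived line may express the hamster receptor. Recognition depends on a few contact residues, so failure to bind the mouse protein does not establish failure to bind the hamster one. Neither expression nor cross-reactivity is settled by the stated facts.

The next step is to estimate whether a little receptor could matter. An illustrative dose of 100 ng of mRNA contains about 10¹¹ molecules, or around a million particles per cell in a small well. Ten thousand receptors per cell could internalize thousands of particles in four hours. If nonspecific uptake captured between 0.1 and 1 percent of the dose, it would also contribute thousands. The two routes could therefore be comparable, especially as multiple Fabs on a particle can strengthen weak binding.

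Matched size, encapsulation and Fab density might give similar receptor binding, but that contribution need not cancel. Luminescence also depends on endosomal escape, which can differ with both lipid composition and entry route. A formulation giving two units of nonspecific signal and four through hamster EGFR would appear worse than one giving four and one, despite having half the nonspecific delivery.

Vehicle blanks address background, equal growth and viability normalization address cell number, and independent batches address preparation variability. None separates the entry routes, so a reversed ranking remains possible.

Competition can separate them without new particles. At the illustrative dose, particle-bound Fab would be in the tens of nanomolar, making micromolar free cetuximab a large excess. It should be added beforehand and maintained during dosing, because multivalent particles could otherwise capture vacated receptors. Unchanged parental signal would support the original routine, whereas a specific fall would indicate an endogenous EGFR contribution.

The plan should therefore include parental wells dosed with each formulation in excess cetuximab, alongside wells with an isotype-matched antibody. The same block should be applied to the transfectants to confirm that inhibition reaches a plateau. The formulations should then be ranked by the parental signal remaining under blockade.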